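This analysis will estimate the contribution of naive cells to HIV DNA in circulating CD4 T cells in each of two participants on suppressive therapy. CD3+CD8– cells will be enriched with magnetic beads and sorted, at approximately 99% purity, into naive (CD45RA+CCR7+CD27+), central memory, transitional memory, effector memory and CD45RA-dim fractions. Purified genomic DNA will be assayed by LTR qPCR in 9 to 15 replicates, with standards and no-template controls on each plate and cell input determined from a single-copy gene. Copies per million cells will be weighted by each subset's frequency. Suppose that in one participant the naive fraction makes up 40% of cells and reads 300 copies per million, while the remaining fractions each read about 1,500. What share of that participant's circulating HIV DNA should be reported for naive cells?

The memory fractions carry five times as much HIV DNA per cell, so mis-sorted cells will inflate the naive reading. At 99% purity, however, they add only about 15 copies per million (1% of 1,500), or 5% of the 300 measured. Supplying most of that signal would require more than 10% contamination, ten times what this sort allows.

Per million total cells, naive cells contribute 0.40 × 300 = 120 copies and the others contribute 0.60 × 1,500 = 900. Correcting for impurity would shift the share by only about half a percentage point. We will therefore report that naive cells hold about 12% (120/1,020) of this participant's circulating CD4 T-cell HIV DNA.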